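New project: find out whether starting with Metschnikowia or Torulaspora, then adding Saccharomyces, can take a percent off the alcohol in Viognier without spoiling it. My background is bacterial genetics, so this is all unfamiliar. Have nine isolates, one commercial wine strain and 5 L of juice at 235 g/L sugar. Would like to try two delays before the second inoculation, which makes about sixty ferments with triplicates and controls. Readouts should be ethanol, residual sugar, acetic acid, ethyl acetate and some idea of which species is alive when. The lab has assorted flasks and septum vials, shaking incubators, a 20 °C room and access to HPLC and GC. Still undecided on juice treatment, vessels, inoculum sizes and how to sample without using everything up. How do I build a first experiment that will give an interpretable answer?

I'd run 60 mL ferments in 100 mL flasks at 20 °C, with 48 and 72 hour delays. Pilot a few first.

- Clarify and sterile-filter the juice, adjust assimilable nitrogen to 250 mg/L, and freeze the spare.
- Pitch isolates at 5 million cells/mL and Saccharomyces at 2 million, with yeast nutrient.
- Shake at 120 rpm, loosely covered, then fit airlocks when adding Saccharomyces. Early oxygen lets yeast respire sugar, but prolonged exposure raises acetic acid.
- Include Saccharomyces-only controls, both airlocked throughout and matching each aeration period.
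- Weigh daily. Plate 0.2 mL samples at second inoculation, midway and finish, diluted on WL agar and lysine agar (which suppresses Saccharomyces).

Once weights plateau, run HPLC, plus GC for ethyl acetate. Compare only dry wines, since leftover sugar mimics success. Aim below 0.7 g/L acetic acid and 150 mg/L ethyl acetate.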